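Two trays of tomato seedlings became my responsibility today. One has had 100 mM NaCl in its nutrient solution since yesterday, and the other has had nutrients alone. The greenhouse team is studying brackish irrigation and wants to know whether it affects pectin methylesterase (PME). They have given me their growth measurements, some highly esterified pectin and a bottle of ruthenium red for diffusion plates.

Normally I would run extracts from both trays on one plate, but that puts both enzymes in identical ionic surroundings. If salt speeds up existing PME without adding more, I would see matching halos and wrongly report no effect. Arabidopsis seems to behave that way. I can't assume tomato does, so I'll test it.

I'll grind three independent pools per tray in buffer with 500 mM KCl, keeping NaCl away from the controls. Then I'll pour pectin gels with and without an extra 100 mM NaCl and put each extract on both, at 5 µg protein in matched volumes. Boiled portions will show whether salt alters the stain. Comparing an extract across gels tests stimulation, while comparing trays on the plain gel tests extractable activity.

I must also save tissue for the walls. I'll boil alcohol-insoluble residue in water, spot 5 µg sugar, and probe with 2F4 and JIM5. If salted plants carry more de-esterified pectin, and only salt in the gel enlarges halos, I'll report activation as the likely explanation.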